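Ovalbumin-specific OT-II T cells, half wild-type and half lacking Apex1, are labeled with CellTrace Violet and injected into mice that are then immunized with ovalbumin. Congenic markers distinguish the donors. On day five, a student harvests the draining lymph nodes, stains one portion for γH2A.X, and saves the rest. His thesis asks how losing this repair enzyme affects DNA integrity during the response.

**Which donor should stain more strongly?**
The wild-type donor should. Vigorous division brings abundant replication and repair signaling, while knockouts proliferate weakly and lack the main enzyme that nicks abasic sites.

**Would weak staining mean intact DNA?**
No. Abasic sites and apoptosis can climb while γH2A.X drops, so this stain alone would make the sicker cells look healthier.

**How should he use the saved cells?**
He should sort them for an aldehyde-reactive probe assay and stain some for cleaved caspase-3. Since reports conflict, he should also recheck the γH2A.X difference in every recipient.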